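Anyone building a transposon library would assume that an uninduced enzyme is harmless. Yet I read that bacteria carrying a hyperactive version alongside its mobile DNA can die out before induction. Probably enough enzyme escapes repression to move the DNA early, wrecking the plasmid or essential genes.

Yeast geneticists meet something similar. A potent enzyme and its supposedly dead mutant can both stop growth when strongly expressed, as though catalysis were irrelevant. The mutant probably works just well enough to matter in bulk. Both accounts seem to turn on mistaking a little for nothing.

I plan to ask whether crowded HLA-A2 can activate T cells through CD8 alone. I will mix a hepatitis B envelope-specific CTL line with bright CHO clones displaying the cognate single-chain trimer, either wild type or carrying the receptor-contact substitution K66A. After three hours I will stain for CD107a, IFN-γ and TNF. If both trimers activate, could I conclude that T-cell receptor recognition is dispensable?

My inference would rest on one small change having removed a function entirely, when abundance can compensate for a feeble remainder. K66A corresponds to the yeast mutant, and the bright clones to strong expression. The CTL, like those bacteria, probably need very little to be affected. I could end up crediting CD8 with ordinary receptor recognition. Unlike the transposon builder, though, I can't retreat to lower expression, since crowding is my question.

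So I couldn't draw that conclusion. K66A, like several other helix substitutions, can leave this specificity responsive. With another peptide it also reduces surface trimer despite the tether, so I can't assume equal density. I should use V152E, which abolishes activation for this specificity and an unrelated one, and preserves CD8 function where that has been examined. I'll match bright clones to wild type and compare all three markers with untransfected CHO. To confirm that CD8 still binds, I'll check that a nonstimulatory V152E trimer enhances the response to a little coexpressed wild-type agonist.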